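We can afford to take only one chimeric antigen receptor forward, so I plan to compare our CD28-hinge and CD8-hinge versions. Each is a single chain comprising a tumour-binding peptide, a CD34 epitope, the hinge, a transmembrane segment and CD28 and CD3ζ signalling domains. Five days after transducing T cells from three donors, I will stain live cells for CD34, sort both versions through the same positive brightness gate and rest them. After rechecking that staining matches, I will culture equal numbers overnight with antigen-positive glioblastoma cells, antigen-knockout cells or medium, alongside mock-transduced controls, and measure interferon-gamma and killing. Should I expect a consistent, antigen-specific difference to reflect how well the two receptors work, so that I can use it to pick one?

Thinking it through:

A hinge can change how well a receptor folds and reaches the surface, so one version might look stronger merely by being more abundant. Here, though, the CD34 epitope is part of the receptor chain, and staining live cells reports only molecules on the outside. Sorting through one gate therefore matches surface receptor as well as the proportion of positive cells. Populations can drift apart after sorting, but we recheck them after the rest and then plate equal numbers.

Could equal brightness conceal unequal amounts? That would require one hinge to hide the tag appreciably more than the other. The epitope is identical in both, and sits beyond flexible spacers that hold it away from the membrane, so we have no particular reason to expect much masking. The sorting antibody might also cluster receptors and stimulate the cells. Both versions receive the same handling and rest, however, and lingering activation would appear as interferon-gamma in the medium-only wells, as would substantial spontaneous signalling.

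Donor T cells can also attack glioblastoma cells through their native receptors, and the peptide might bind something besides its intended antigen. Mock-transduced cells reveal the first, while knockout targets reveal the second. Even if the knockout line differs a little in general susceptibility to killing, both receptors face the same pair of lines within each donor, so that should not favour either hinge consistently.

What remains are effects of the hinge on reach, flexibility, pairing with other membrane proteins and the sensitivity of signalling. Those are part of how well each receptor works, and are exactly what we want our choice to depend on.

Yes, we can be reasonably confident that an antigen-specific difference repeated across the three donors reflects a real difference in overnight receptor function at matched surface expression. We should run the comparison as planned and use it to pick the version to take forward.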